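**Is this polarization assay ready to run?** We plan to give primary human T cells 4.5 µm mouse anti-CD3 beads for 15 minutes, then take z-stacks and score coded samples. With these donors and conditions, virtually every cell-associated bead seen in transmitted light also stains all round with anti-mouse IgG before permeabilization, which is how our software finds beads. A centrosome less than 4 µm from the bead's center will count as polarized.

**Best answer.** Whenever distance to a particle is read as movement toward the cell surface, I ask whether the particle is still outside. Once internalized, it can lie near the centrosome by accident. Jurkat cells can engulf anti-CD3 beads efficiently, which is why they are better assayed on flat surfaces, and primary cells can engulf them too.

For that to inflate a score, though, enclosed beads have to be present and counted. Antibody cannot cross an intact membrane, so your all-round staining shows that the beads are exposed under these very conditions. Uptake is rare, and the beads your software finds are external.

Go ahead as written. Your cutoff, equivalent to 1.75 µm from the bead's surface, suits this bead size and timing.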